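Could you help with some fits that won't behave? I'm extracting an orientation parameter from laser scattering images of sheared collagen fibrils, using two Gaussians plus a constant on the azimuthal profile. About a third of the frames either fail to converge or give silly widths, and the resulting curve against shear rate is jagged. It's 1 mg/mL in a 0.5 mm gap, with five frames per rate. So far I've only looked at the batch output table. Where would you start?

Start by viewing ten failed frames and ten good ones beside their profiles and fits. I suspect many failures are nearly isotropic, leaving the widths undefined.

1. Flat profiles, mostly at low rates, mean there's little alignment to fit.
2. Peaks split across 0 and 360 degrees need a periodic function, with equal widths and centres 180 degrees apart.
3. Spikes or clipping suggest clumps, bubbles or saturation. Mask or reject these by a fixed rule.
4. Narrow streaks across the flow can come from fibrils or the glass. Take blanks at several lower plate rotations, since one can miss them. Mask only streaks that persist in blanks after cleaning.

Then I'd replace the fit with the intensity-weighted averages of cos 2φ and sin 2φ, combined in quadrature, which need no convergence. Subtract a buffer background, use a fixed annulus, and mask the beam stop arm. Interpolate across narrow masks, since gaps bias these averages. If the curve stays jagged, average 30 or more frames per rate.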